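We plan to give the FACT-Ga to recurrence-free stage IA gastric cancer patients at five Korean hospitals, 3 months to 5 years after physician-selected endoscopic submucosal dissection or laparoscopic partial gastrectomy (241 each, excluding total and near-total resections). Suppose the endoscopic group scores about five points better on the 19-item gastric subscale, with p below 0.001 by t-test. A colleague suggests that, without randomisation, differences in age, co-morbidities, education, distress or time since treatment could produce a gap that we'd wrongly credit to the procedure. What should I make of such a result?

Your colleague's concern is reasonable in principle, so it helps to work out how much imbalance five points would require. The subscale runs from 0 to 76, and with a standard deviation of roughly 10, your gap is about half a standard deviation. A covariate correlating with the score at 0.3 would have to differ between groups by more than 1.5 standard deviations to explain it alone. Age, education and co-morbidity are unlikely to differ that much, even in combination. Physicians choose mainly on lesion size, depth, ulceration and histology, which should have little bearing on symptoms once the tumour is gone. Where frailty does influence the choice, it tends to send patients to endoscopy, which would narrow your gap.

Time since treatment deserves a closer look, because surgical symptoms are worst early. But even if the surgical group had 20 percentage points more first-year patients, and those patients scored five points worse, that would contribute only about one point. Distress correlates more strongly with these scores, but it can itself result from eating difficulties after surgery, so adjusting for it could remove part of the real effect.

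Against these modest biases stands a direct mechanism. Partial gastrectomy reduces the reservoir, cuts vagal branches and often removes the pylorus, causing the fullness, reflux and dietary restriction that this subscale asks about. Endoscopic dissection leaves that anatomy intact.

I would read the result as a real, moderate advantage in stomach-specific quality of life, mostly attributable to preserving the stomach. Report the difference and confidence interval adjusted for age, sex, co-morbidity, education, hospital and time since treatment, adding distress only in a sensitivity analysis. Expect the estimate to shift by perhaps a point and the conclusion to hold for recurrence-free patients like these.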